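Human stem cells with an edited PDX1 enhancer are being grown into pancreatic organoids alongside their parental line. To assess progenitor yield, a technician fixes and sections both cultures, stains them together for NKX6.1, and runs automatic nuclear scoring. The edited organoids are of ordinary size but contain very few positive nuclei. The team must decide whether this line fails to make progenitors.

An immunostained cell enters a count only when its signal clears a detection limit. Thus C = N × d, where C is the expected count, N is the number of progenitors, and d is the fraction bright enough to score. Comparing lines gives

C(edited)/C(parental) = [N(edited)/N(parental)] × [d(edited)/d(parental)].

Reading this as yield assumes that the last factor is one. Because PDX1 acts upstream of NKX6.1, the edit could shrink that factor toward zero. Excellent parental staining speaks only to its denominator.

It follows that detection must be optimized in edited organoids. Compare retrieval and permeabilization treatments on neighboring sections, with no-primary controls. Candidates include citrate, acetone at −20°C for 10 minutes followed by 10 minutes of air-drying before blocking, and the two combined. Acetone has only narrow support, from PAX7 staining, and can damage epitopes and fluorescent reporters.

Restain both lines with whichever treatment best reveals specific edited nuclei. Report positives per total nuclei separately from brightness, and check another progenitor marker, such as SOX9, before declaring failure.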